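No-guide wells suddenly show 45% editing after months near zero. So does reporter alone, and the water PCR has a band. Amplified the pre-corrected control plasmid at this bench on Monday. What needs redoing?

Redo the PCRs and sequencing for everything handled at that bench since Monday. This is almost certainly carryover of the pre-corrected amplicon, which reads as edited. Discard the targeting-guide results from those runs too, since you can't subtract this background. Earlier data stand, and you probably don't need to transfect again.

Throw out opened water, primer dilutions, polymerase mix, RT reagents and tips. Clean the bench, racks and pipettes with fresh 10% bleach for ten minutes, then rinse with water, as ethanol won't destroy DNA. Set up elsewhere with filter tips and pipettes that have never handled PCR product.

Run several water controls with fresh reagents first. If they still give a band, replace the primer stocks. Once they are clean, remake cDNA from DNase-treated RNA, including no-RT and no-guide controls. A band without RT means DNA remains in the sample, so repeat the DNase or re-extract. Only repeat the transfection if clean RNA can't be recovered, or if reporter alone still reads as edited with clean blanks. In that case, sequence the reporter stock first in case it picked up corrected plasmid.

The quickest rescue for stubborn carryover is a primer pair outside Monday's amplicon, which cannot amplify that product, though it can still amplify the plasmid. In future, add the positive control last, heavily diluted, in a separate area.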